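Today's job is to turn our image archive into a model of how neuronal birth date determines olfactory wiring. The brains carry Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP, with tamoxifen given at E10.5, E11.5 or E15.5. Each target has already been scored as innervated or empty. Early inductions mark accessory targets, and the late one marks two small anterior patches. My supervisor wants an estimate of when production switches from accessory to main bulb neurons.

Before fitting anything, I need to see whether this reporter can show main bulb mitral axons at E12.5, when the driver tags those cells most heavily. If it cannot, the zeros for mitral targets must become missing values. This line is known to label mitral cells poorly, so my model could turn overlapping production into a sharp switch. Consistent scores across brains would only put narrow error bars around the wrong date.

I will also request both early inductions with ROSA26-TRE-mGFP, using identical drivers and doses. Main pathway axons will count as present if they lead back to labeled bulb neurons and cannot be explained by local cells.

For timing, I want Tau-mGFP-nLacZ nuclear counts across induction ages, expressed both per layer length and as shares of all labeled cells. I cannot rescue the archive with a multiplier, because no dependable one exists.

I still expect accessory neurons to lead, since that order holds across reporters. The model must allow overlapping waves, though, and I will withhold a switch date for now.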